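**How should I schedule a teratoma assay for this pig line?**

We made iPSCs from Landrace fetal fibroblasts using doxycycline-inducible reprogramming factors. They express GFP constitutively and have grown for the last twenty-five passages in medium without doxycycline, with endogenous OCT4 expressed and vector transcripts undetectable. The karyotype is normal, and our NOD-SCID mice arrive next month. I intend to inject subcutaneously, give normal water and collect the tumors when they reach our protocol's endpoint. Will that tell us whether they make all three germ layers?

Cells that need induced reprogramming factors to self-renew can keep that need after they have formed a tumor. Such grafts may shrink within days of losing doxycycline, which is why they are grown to nearly 10 mm on the drug and collected about a week after it stops.

Your cells, however, have renewed themselves for twenty-five passages without doxycycline, and the vector is silent. They have no induced support to lose, so your ordinary assay is the right one.

1. Expand the cells in their present medium and collect healthy, undifferentiated cultures. Check their viability and GFP expression.
2. Inject your facility's standard dose under the skin, commonly one to a few million cells, with matrix if your protocol uses it. Include enough mice that an occasional failed graft will not decide the outcome.
3. Provide normal drinking water throughout. There is no reason to switch the factors back on, and doing so could interfere with differentiation.
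4. Check the animals regularly and measure any masses at least twice a week, or as your approval specifies. Growth often takes two to three months, although this varies by line.
5. Harvest each tumor at the approved size, or sooner if the animal's welfare requires it. Follow mice without tumors to the planned final date before scoring them as negative.
6. Fix the tissue and examine sections from several regions, since the components of a teratoma are unevenly distributed.
7. Support the histology with βIII-tubulin for ectoderm, smooth muscle actin for mesoderm and SOX17 for endoderm. Confirm that the stained cells also carry GFP, because host nerves and vessels can enter a graft.

Finding donor-derived tissue from each layer will answer your question. It will not tell you whether the cells could contribute to a fetus, which requires a different test.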